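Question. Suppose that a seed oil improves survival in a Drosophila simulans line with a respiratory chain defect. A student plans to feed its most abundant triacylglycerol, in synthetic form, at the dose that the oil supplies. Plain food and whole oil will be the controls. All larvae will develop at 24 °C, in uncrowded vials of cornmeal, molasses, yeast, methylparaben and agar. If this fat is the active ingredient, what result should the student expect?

Model answer. The base diet contains something that acts on the very system the mutation weakens. Giving it to every group does not ensure an equal effect, since a slightly harmful preparation may overload animals that are already under strain.

Here the additive is methylparaben, or nipagin, which can damage mitochondria. In one peroxisome-deficient fly mutant it conceals rescue by synthetic fats, although natural oil remains effective. Combined mitochondrial stress is a plausible but unproven reason. For this species and defect, masking is only a suspicion: the fat may rescue, but it could also look inert beside a successful oil, and be wrongly dismissed.

Before changing the formulation or the hypothesis, the student should run all three diets with and without methylparaben, in both mutant and healthy larvae. Five fresh vials of 25 first-instar larvae per condition is a starting point, with any mould recorded. On each medium, benefit is supplemented minus unsupplemented survival. If the preservative is masking rescue, that benefit should be larger without it.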